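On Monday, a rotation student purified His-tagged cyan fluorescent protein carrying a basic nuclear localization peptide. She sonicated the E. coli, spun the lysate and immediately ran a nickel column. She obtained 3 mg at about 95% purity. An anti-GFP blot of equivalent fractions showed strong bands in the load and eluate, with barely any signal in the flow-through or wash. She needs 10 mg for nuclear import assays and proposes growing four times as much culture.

Scale up the culture as she proposes, keeping the purification unchanged. Four times the material should give about 12 mg, provided expression is similar and the resin has enough capacity.

Basic peptides can make a soluble His-tagged protein bind nickel badly, possibly by masking its tag. The signs are substantial target in the flow-through and wash, together with a contaminated eluate. Those signs would justify treating the lysate before clarification with 0.2% sarkosyl for 15–18 hours at room temperature, and adding sarkosyl to the elution buffer.

Her blot shows almost nothing escaping, and the product is already clean. The column is recovering what the cells supply, so detergent has no meaningful loss to rescue. A night at room temperature would only add an opportunity for proteolysis.

She should keep the same induction conditions, increase the lysis volume proportionally and load promptly after spinning. She can then wash, elute and exchange into import buffer as usual, saving the flow-through to confirm that the larger load did not saturate the column.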